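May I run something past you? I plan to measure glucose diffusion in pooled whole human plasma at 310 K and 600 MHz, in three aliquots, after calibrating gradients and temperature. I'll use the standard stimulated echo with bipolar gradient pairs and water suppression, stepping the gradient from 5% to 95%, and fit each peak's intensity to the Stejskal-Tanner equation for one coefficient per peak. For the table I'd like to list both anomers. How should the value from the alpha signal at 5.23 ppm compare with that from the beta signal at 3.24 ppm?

The anomers are the same size, so their true coefficients should agree within a few percent. In whole plasma, though, I'd ask what lies under each peak, because your sequence has no dedicated relaxation filter. The beta H2 signal at 3.24 ppm overlaps the choline headgroups of lipoprotein phospholipids. Roughly 2 mM choline with nine protons each is substantial beside about 3 mM beta glucose with one. Lipoproteins diffuse at least ten times more slowly, so their signal survives after glucose has decayed, and a single exponential fit will be dragged down.

The alpha signal sits on the flank of the olefinic lipid band near 5.3 ppm and on weak glyceryl signals, so it is also affected, though probably less. Replicates and calibration won't remove either bias. Add a T2 filter or fit a second, slow component before tabulating them.

As planned, expect both values to be too low, with beta probably noticeably below alpha because of lipoprotein overlap.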